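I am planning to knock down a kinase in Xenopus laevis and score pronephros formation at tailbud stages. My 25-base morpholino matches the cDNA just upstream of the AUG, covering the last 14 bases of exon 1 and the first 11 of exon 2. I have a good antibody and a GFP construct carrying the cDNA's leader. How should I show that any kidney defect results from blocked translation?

Most people would begin by showing that GFP dims and the kinase band fades. Neither settles it, because the reporter has no intron and faulty splicing can also remove protein.

In the pre-mRNA, an intron divides your target into two apparently harmless pieces. Yet a junction morpholino can cause retention of that intron with only about 12 consecutive bases paired. The evidence, from your species, is narrow, so don't treat 12 as a cut-off.

1. Confirm the junction and intron length in genomic sequence.
2. Prepare DNase-treated RNA from tailbuds given your phenotyping dose and from control-injected siblings.
3. Run RT-PCR across intron 1, adding an intronic primer if it is long. Amplify across exon 2 for skipping if it is internal. Include controls without reverse transcriptase.
4. Require enrichment over siblings before sequencing, because ordinary pre-mRNA reads just like retention.
5. Quantify normal product against a reference transcript, since decay can hide abnormal RNA.

Confirm the defect with a non-overlapping morpholino and check splicing of close paralogues. If retention is enriched, describe the knockdown as a splicing block, possibly with a translation block too.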